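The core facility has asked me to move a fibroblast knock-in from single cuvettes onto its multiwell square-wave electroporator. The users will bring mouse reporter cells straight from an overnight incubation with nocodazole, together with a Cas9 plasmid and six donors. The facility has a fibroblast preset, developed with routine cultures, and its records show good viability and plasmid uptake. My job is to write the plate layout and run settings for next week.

Most people would load the preset and fill the plate. I won't, because it was tuned on cycling cells, and nocodazole-arrested fibroblasts can mostly die at an otherwise comfortable setting. Changing the hardware doesn't remove that fragility.

I'll request a 15-hour arrest and devote the first plate to 75%, 85% and 100% of the preset voltage. My guess is that about a sixth lower will work, like going from 300 to 250 V in a 4 mm cuvette. A day later, I'll divide each live count by that of identically treated and seeded unpulsed wells, then select the voltage leaving the most live transfected cells.

The arrest buys little extra knock-in anyway, so I'll include untreated cells pulsed at the preset with 70 µg/ml nocodazole in the well, then transferred to drug-free medium. That could give around four times the apparent insertion. Support comes from just one reporter system, and outcomes differ between labs, so matched DMSO wells will be my check. Around day ten, I'll score editing and sequence both junctions.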